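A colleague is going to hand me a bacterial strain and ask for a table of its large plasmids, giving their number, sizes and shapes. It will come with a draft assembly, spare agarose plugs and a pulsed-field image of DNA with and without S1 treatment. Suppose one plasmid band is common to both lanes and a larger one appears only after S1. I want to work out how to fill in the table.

The band common to both lanes is the one that needs thought. It is tempting to call it one linear plasmid, but some circles migrate that way too. Such a band can also cover a second plasmid, when a circle of similar size stays in the untreated well and runs alongside the first after S1 opens it. I don't know whether this species does that, so two bands means at least two plasmids until I have checked.

First I need candidates. I will go through the unplaced contigs, especially any with replication genes, and test possible circles with outward-facing PCR followed by junction sequencing. Unequal contig lengths will not persuade me that two candidates run apart, as an apparently linear plasmid can assemble about a quarter short of its gel estimate.

Next, each replicon gets its own Southern probe, checked against cross-hybridization. I will run matched amounts of untreated and S1-treated plug DNA next to a lambda concatemer ladder and blot everything from the wells down. Trimming off the wells would discard the evidence I most need.

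I will read each probe separately. Signal that starts in the well and ends up on another plasmid's band after S1 means I count both. Signal on the band in both lanes means I count that replicon and leave its shape blank for now. The intensity of the stained band cannot decide this for me.

To fill in the shapes, I will select an enzyme with one site per plasmid, far from any suspected ends. A washed 2 × 2 mm slice, equilibrated in buffer, goes into 250 μl of buffer with 20 units overnight. One fragment of full length means circular. Two smaller fragments mean linear, even if my probe lights up only one of them.

Until the blots are done, the shared band's row will read "at least one plasmid, possibly linear; a co-migrating plasmid cannot be excluded," with its approximate size. When assembly and blots identify the same replicons, I will enter the exact number.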